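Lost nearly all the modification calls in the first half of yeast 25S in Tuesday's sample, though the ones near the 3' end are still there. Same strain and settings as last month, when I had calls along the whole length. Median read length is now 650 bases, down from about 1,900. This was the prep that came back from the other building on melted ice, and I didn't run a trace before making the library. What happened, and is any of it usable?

The RNA almost certainly degraded in transit. Direct RNA sequencing starts at the 3' end, so 650-base reads rarely reach the first half of the 3.4 kb 25S. The missing calls most likely reflect missing coverage.

To confirm, plot depth along 25S for both runs with samtools depth, and run any leftover RNA on a TapeStation or gel.

- A smear, or a 25S to 18S ratio well below the usual 1.7 to 2, means degradation, and you need a fresh extraction.
- Intact RNA points to RNase or rough handling during library preparation, so remake the library with fresh reagents.

The 3' calls are usable wherever both sample and control have enough depth. I'd require about 100 reads, and several hundred for comparing modification levels. Check that known sites there agree with last month's run, and report everything below the cutoff as not measured. Filtering for reads over 2.5 kb may rescue some 5' sites if a few hundred survive, but treat those as provisional.

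For the whole molecule, repeat the prep, ship it on dry ice and run a trace before making the library, aiming for a RIN of 8 or more. If the other building kept a frozen aliquot or cell pellet, that will save you regrowing the culture.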